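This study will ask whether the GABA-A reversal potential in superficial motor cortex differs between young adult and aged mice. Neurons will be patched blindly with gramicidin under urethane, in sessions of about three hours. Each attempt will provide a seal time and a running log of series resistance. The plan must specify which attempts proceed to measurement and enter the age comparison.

Usable cortical patches in vivo perforate within about 10 minutes when gramicidin is freshly mixed at 80 μg/mL in 37 °C solution. Using that preparation, we will accept cells that stabilize below 100 MΩ and terminate attempts still above it 10 minutes after sealing. Such patches reportedly never recover, so a conventional 30–60 minute allowance would lose 20–50 minutes apiece. Because support for this limit is informal, we will plot early time courses for both ages. If successes crowd the limit, we will follow several slow patches before deciding whether to lengthen it.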